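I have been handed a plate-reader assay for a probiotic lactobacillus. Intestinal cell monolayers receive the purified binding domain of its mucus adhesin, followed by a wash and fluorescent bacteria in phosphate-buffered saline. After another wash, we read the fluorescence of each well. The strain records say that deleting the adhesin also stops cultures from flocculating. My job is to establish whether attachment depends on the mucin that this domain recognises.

The flocculation makes me suspect that this adhesin binds itself. If so, domain sitting on mucin could offer bacteria a new foothold. A well full of clumps might then glow as brightly as an untreated well, and I would wrongly dismiss mucin. Having no zinc in the recipe does not protect me.

Above all, I need a different adhesin that covers the same mucin site without catching bacteria. I will run it beside buffer, our own domain, and a related nonbinder. I will start each protein at 6 µM for 40 minutes at room temperature, wash, and allow bacteria one hour at 37 °C. The deletion strain will establish background.

For each of three independent cultures, I will calculate 100 × treated mean / buffer mean. The reader cannot distinguish clusters, so I must also image coded wells and score the clumped fraction.

Specific inhibition by the alternative protein would support a shared ligand. Bridging is only a hypothesis drawn from another adhesin, so I will check whether domain-coated wells retain the parent strain but not the mutant.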